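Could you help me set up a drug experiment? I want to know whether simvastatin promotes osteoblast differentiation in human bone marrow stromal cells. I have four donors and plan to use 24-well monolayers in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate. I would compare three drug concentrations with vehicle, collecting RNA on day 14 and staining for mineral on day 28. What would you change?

I would replace the β-glycerophosphate with 3 mM sodium phosphate, which holds the level fairly steady. The ester must be hydrolyzed, so free phosphate plunges at each feed and recovers at a rate that depends on donor and differentiation stage. Markers shift with phosphate dose, so your drug groups need comparable exposure. At 10 mM you also get more mineral with a lower calcium-to-phosphate ratio than bone, most likely from spontaneous precipitation, and staining won't reveal that.

1. Mix dibasic and monobasic sodium phosphate solutions to pH 7.4. Add 3 mM to low-glucose DMEM containing 1 mM phosphate, for 4 mM total.
2. Include 10% fetal bovine serum, 20 mM HEPES, 100 nM dexamethasone and 50 µM ascorbate-2-phosphate. Feed twice weekly for 28 days.
3. For RNA, add induced wells without extra phosphate, both with and without simvastatin.
4. Labs don't all get the same results, so include a check in your first run. With at least two donors and cell-free wells, compare no supplement, 3 mM sodium phosphate, and 3 and 10 mM β-glycerophosphate. Assay medium phosphate before and after feeds.
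5. On day 28, fix unstained layers for 30 minutes in 4% paraformaldehyde in Tris-buffered saline, and wash twice in that saline. Extract in 1 M hydrochloric acid at 37 °C for 48 hours.
6. Measure calcium and phosphate colorimetrically, and compare their molar ratio with bone's 1.63. The extract includes non-mineral ions, so identifying the phase takes X-ray diffraction.

If sodium phosphate gives no mineral, try slightly more. If it gives a low ratio or deposits without cells, try less. If 3 mM β-glycerophosphate proves steady in your hands, that is acceptable too. If sodium phosphate gives steady levels, a bone-like ratio and clean cell-free wells, use it for the whole simvastatin comparison.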